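Fluorescent tags are meant to let yeast biologists watch cells divide. But tagging the wall-building enzyme Bgs1 partly corrects the faults of cells lacking the ring anchor Pxl1, possibly by stabilising or activating the enzyme. Normal cells have no fault to correct. The general point is that a shared label can alter function, and alter it unequally.

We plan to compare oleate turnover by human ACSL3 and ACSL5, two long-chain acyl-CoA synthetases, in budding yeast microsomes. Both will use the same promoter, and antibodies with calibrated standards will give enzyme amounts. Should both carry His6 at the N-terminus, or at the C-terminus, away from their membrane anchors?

Again, a comparison depends on an attachment being harmless to both sides. Near a working surface it may obstruct one protein more than another.

| Dividing yeast | Synthetase assay |
|---|---|
| Fluorescent tag | His6 |
| Two strains sharing it | Two enzymes sharing it |
| Altered wall building | Possibly altered catalysis |
| Understated defect | Understated rates, perhaps misranked |

The match is imperfect, since the yeast tag helps, whereas the known risk in this enzyme family is harm. Human ACSL6 can be about tenfold less active with a short C-terminal tag than with an N-terminal one, though still readily assayed. The tag probably impedes the domain that closes the active site.

Choose the N-terminus, keep each anchor, and place the stop directly after the final native residue. Labs' findings are mixed, and a penalty in these relatives is only suspected. Check each against its untagged form, including a C-terminal version if you need to interpret published data, and use untagged Vmax and Km wherever they differ.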